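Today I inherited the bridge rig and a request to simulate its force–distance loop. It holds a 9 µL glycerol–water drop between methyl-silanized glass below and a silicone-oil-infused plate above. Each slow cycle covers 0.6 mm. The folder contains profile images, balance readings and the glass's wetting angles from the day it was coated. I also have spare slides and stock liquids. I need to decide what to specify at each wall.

Most people would start by giving the glass its stored advancing and receding angles, or by making it slippery once oil arrives. Either choice could badly understate its angle range. Oil can cloak the drop and reach the glass, yet wet it only partly and form a pinning ridge. I should expect about double the dry range, with the infused plate doing nearly all the sliding. Here is my plan.

1. I will cycle a sessile drop's volume on a spare slide before and after oil reaches it. A wider range indicates pinning. I will also estimate the oil's own contact angle on the glass.

2. I will track each end's radius and angle separately, which matters most for the model. On the glass, I am looking for an almost stationary edge whose angle falls on stretching and recovers on compression, without plateaus. Dyed oil will tell me whether transfer occurs.

3. I will measure the cloaked tension γ by pendant drop, since the bare value could be about a third too high.

4. I will put a small ridge at each simulated wall and apply γ cos θ = γog cos θog − γod cos θod. Here θ is the apparent angle, og is oil–gas, od is oil–drop, and oil angles are measured through the oil. I will solve for θod at each height. Zeroing both oil angles on the glass would build in complete lubrication.

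5. I will compare the balance readings with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the contact radius and signed principal curvature radii at the same plate.

Having the infused plate on top may increase force hysteresis, probably because gravity helps oil transfer. I must also remember that the ridge is inferred from a narrow set of conditions. A simulation fed with measured angles cannot establish it, so my controls have to stay in the report.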